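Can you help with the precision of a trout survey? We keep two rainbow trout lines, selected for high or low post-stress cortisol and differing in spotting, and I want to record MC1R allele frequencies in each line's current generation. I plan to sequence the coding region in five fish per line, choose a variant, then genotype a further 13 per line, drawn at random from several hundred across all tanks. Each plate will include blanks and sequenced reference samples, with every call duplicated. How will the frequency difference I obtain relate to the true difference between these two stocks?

Your controls should make genotyping error small, leaving sampling as the main uncertainty. Eighteen fish provide 36 allele copies per line. At frequencies near 0.5, and assuming roughly random mating, the standard error is about 0.08 per line and 0.12 for the difference. If you choose the variant because it differs between the first fish, including them will inflate the difference, so use only the further 13 in that case. Drift between lines doesn't matter for simply describing these stocks.

You should obtain an unbiased but coarse estimate, with a 95% margin of roughly ±0.23 using 18 fish per line, or ±0.27 using 13, narrowing at extreme frequencies.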